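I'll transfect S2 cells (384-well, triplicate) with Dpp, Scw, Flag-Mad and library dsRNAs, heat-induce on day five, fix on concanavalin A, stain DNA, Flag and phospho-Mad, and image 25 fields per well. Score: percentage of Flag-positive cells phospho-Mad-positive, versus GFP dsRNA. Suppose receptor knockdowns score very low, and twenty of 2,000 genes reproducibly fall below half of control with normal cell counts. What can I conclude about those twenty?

The obvious reading is that these twenty dsRNAs reduce Mad phosphorylation or its nuclear accumulation. Could calling each cell positive or negative mislead me? A threshold can miss modest reductions, and halving the positive fraction need not mean halving phospho-Mad. However, every well faces the same threshold, so a reproducible fall still requires cells to have shifted towards weaker staining. The receptor knockdowns show that the score detects lost signalling, cell counts are normal, and scoring only Flag-positive cells allows for transfection efficiency. Thresholding mainly costs me weak hits among the other genes. The reading holds: these twenty are sound primary-screen candidates for promoting Dpp/Scw signalling to Mad, ready for routine follow-up.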